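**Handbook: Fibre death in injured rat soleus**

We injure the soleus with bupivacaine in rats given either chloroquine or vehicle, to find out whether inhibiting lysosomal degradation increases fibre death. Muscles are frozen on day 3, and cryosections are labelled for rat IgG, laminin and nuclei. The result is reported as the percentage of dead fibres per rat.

Most people would start by counting every IgG-positive fibre as dead. However, fibres can admit IgG and survive, so a drug that weakens membranes could inflate one group's count.

1. Set intensity thresholds and normal size from each group's uninjured muscles, because baselines may differ.
2. Image whole sections alongside adjacent H&E, because uptake can extend beyond the lesion.
3. Sort positive fibres blind, since this decides the result. Call them leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Call infiltrated ones, typically small or irregular, necrotic. List regenerating and ambiguous fibres separately.
4. Report each class as 100 × its count / all fibres. Add lesion area and necrotic density within it, because real necrosis may also increase.
5. Examine further rats around day 6. Full-sized, IgG-negative fibres with peripheral nuclei support survival, whereas small, centrally nucleated fibres expressing embryonic myosin indicate replacement.

The evidence comes from one autophagy-attenuated mouse line, so let steps 3 and 5 establish whether it applies to our rats.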